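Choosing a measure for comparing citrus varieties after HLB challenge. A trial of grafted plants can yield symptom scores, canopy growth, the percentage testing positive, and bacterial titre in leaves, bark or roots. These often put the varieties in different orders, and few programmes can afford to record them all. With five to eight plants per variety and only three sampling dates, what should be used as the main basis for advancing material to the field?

Use canopy growth under infection, relative to mock-inoculated plants of the same variety. It is the closest affordable indicator of a tree that will stay productive, and the comparison removes differences in natural vigour. Titre predicts damage poorly, and percentage positive means little when one plant shifts it by 12 to 20 points.

1. With eight plants, inoculate five and keep three as controls, matched for size and rootstock. With five, use three and two, and treat the result as a rough screen.
2. Measure total live shoot length at inoculation and at about 6 and 12 months, or 9 and 18 if growth is slow. Avoid pruning, and add a quick symptom score while you are there.
3. Run qPCR on pooled mature leaf midribs from each plant at the two later dates, so that escapes don't pass as tolerant.
4. Divide the growth of confirmed infected plants by that of their controls, and advance roughly the best quarter, provided their absolute growth is acceptable. Close rankings won't be meaningful.

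Rechallenge varieties that stay negative, since they may be resistant or merely missed. If your aim is resistant breeding parents, make leaf titre the main measure instead and check the finalists' roots to confirm that the stock is infected. Don't reject a leaf-negative scion on bark titre alone, which may reflect bacteria, possibly dead, carried up from the stock. Where shoot measurement takes too long, stem diameter at a painted mark is a reasonable substitute.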